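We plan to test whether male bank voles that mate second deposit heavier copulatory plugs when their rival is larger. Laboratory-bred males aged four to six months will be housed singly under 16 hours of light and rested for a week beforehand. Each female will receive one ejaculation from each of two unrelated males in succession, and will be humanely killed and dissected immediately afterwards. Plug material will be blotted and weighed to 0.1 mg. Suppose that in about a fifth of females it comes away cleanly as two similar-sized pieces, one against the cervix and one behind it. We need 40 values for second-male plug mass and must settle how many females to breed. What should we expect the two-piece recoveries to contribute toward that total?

The tempting reading is that the cervical piece belongs to the first male and the rear piece to the second. Every two-piece recovery would then supply a value, perhaps seeming the clearest of all.

Random breakage during dissection is a poor explanation for pieces that repeatedly separate cleanly at similar sizes. Decay is unlikely with immediate dissection, and extra ejaculations are excluded by design.

However, two pieces identify two males only if one ejaculation makes one piece and the first plug survives the second mating. Neither has been shown here. Male rodents commonly dislodge an earlier plug during the intromissions before ejaculation, and a single deposit might set in two parts. Both pieces could therefore be the second male's, in which case weighing only the rear one would roughly halve his value. Position and clean separation fit either account.

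Mass offers a clue, since two whole plugs should together weigh about twice a typical single recovery. But partial removal and adjustment to the rival, the very effect under study, could blur that comparison. The single pieces also depend on first-plug removal for their attribution. Moreover, if larger rivals leave more persistent plugs, discarding two-piece cases could bias the result.

For planning, the two-piece recoveries should be expected to contribute no securely attributable values. With four fifths usable, 40 / 0.8 = 50 females would reach the target on average, so about 60 is a sensible allowance for chance and failed matings.

One precaution is worthwhile: in the earliest trials, mark the first plug with a little dye before the second mating, then look for it in the bedding and at dissection. That tests the ownership of both kinds of recovery and may restore the two-piece cases to the dataset. Confidence in budgeting without them is fairly high, while their actual origin remains uncertain.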